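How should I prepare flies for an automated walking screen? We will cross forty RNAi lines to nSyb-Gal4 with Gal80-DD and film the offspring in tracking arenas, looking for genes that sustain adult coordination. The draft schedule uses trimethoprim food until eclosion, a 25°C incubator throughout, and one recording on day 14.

Rear every cross at 18°C on 1 mM trimethoprim, transfer emerging adults to plain food at 25°C, and add a day-1 recording and climbing test. With warm rearing, Gal80-DD blocks the driver incompletely despite the drug, and your tracker would score flies that developed abnormally as adult hits. Favor lines that begin like controls and worsen later. Hairpins differ, so check each hit's cellular defect in larvae and newly eclosed flies too. Neither a silent reporter nor plenty of empty pupal cases proves that development was spared.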